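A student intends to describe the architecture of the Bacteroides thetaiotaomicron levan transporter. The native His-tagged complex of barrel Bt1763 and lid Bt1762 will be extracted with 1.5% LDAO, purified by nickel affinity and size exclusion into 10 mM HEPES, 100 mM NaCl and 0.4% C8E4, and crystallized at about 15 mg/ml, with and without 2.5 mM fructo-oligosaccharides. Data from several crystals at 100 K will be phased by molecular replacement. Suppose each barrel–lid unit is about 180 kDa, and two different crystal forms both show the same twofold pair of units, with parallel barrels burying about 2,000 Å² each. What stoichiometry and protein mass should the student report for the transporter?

If I imagine this description turning out wrong despite clean purification and good maps, I look first at the step from crystal contents to biological assembly. Refinement cannot tell me whether two neighbouring molecules were partners in the membrane, and 15 mg/ml in detergent could encourage an artificial pair.

How likely is that here? An accidental contact would have to recur with the same geometry in two different lattices. It would also have to bury about 2,000 Å² per barrel, well above the few hundred typical of packing contacts, and happen to leave the barrels parallel, as a shared membrane requires. Detergent permits upside-down and tilted pairings just as readily. Since the complex is also natively produced, I find an artificial dimer unlikely.

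Working further back, I reach the extraction. LDAO is fairly harsh, and anything it strips away is missing from every later check. Levan uptake also involves a surface glycan-binding lipoprotein and a levanase, and these could well be lost if they associate with the transporter in the cell. That is a realistic limit on claiming to have the entire levan-utilisation machinery. To change the barrel–lid stoichiometry, though, extraction would have to dismantle one arrangement and build another specific, membrane-compatible one, and nothing here suggests that.

So I would report a dimer of Bt1763–Bt1762 heterodimers, with two barrels and two lids, a 2:2 stoichiometry and a protein mass of about 360 kDa. I would call this the core transporter, with the mass excluding detergent, lipid and any accessory lipoproteins. Native mass spectrometry or detergent-corrected SEC-MALS would provide confirmation outside the crystal, but the evidence given already supports that assignment.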